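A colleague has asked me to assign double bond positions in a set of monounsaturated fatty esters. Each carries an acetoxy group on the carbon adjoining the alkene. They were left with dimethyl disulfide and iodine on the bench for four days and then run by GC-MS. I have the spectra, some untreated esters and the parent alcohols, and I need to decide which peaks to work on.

Allylic acetates mostly swap acetate for methylthio under these conditions and stay unsaturated, so hunting for ordinary adducts would mislead me. I should seek two isomeric thioethers 12 mass units below each ester, with minor tris(methylthio) products 94 above those. Subtracting 86 from each thioether's diagnostic fragment gives a chain mass flanking the three-carbon allylic unit. Locating the oxygen in a separately hydrogenated portion then leaves the other two carbons as the original alkene. The free alcohols would give mainly normal bis(methylthio) adducts, although acid hydrolysis would turn those largely into thioethers too.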